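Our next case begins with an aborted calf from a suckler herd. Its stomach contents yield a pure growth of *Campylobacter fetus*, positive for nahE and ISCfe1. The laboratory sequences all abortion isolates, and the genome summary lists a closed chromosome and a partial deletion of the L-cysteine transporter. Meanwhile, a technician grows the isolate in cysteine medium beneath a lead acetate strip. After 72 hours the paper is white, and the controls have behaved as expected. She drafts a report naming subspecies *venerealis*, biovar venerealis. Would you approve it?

The deletion in the transporter is the detail that settles this. It is the characteristic defect of biovar venerealis, and it explains why that biovar fails to make hydrogen sulfide from cysteine.

Think about when a white strip on day three can deceive you. The organism is an intermedius, with a complete transporter, that happens to produce the gas slowly. Something like a fifth of them escape detection at that reading. So when the paper is your only evidence of biovar, you wait until day five and send anything still negative for transporter PCR.

Here, however, we already know that the transporter is incomplete. There is no reason to expect a late reaction, and the PCR would merely look for the deletion that sequencing has found. The two subspecies markers are present, the controls worked, and the phenotype matches the genotype.

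Approve her report as biovar venerealis, then, with no further incubation. Have it state the 72-hour strip result and the sequence finding, and get it to the herd's veterinarian today.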